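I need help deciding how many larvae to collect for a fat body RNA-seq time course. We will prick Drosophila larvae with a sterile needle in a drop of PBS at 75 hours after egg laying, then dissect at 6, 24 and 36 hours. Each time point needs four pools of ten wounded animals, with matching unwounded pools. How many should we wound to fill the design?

You need 120 usable wounded larvae, but change the pricking step before budgeting. In PBS, body pressure regularly expels gut and the very fat body you want to sequence. Prick under mineral oil, leave all groups in oil on ice for ten minutes, then return them to food. Oil's benefit has only been judged qualitatively, so pilot it to find the fraction alive at each time point with a melanized clot and no extruded tissue. Divide 40 by each fraction and add the three answers to get the number to wound.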